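Dear student,

A seedling lacking one Golgi phosphate transporter loses extra phosphate. Put the transporter back in huge amounts and it still does, probably because some reaches the cell surface and exports phosphate directly. A working protein looks broken.

Likewise, two overexpressed signalling variants can switch on a reporter gene equally by the next day, although one is more potent. The response probably saturates, letting the weaker catch up. Both times, plenty conceals a real difference. Now to your plan.

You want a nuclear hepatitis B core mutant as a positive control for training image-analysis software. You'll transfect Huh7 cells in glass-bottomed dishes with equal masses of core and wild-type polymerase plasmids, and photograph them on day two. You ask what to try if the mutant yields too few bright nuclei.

Your polymerase, like that transporter, is a replacement given lavishly, and your two cores could converge like the signalling pair. Surplus polymerase happens to favour cytoplasmic core, so you might abandon a good control.

Before changing mutants, cut the helper specifically, since reducing core can turn wild type nuclear too. Bring polymerase below a fifth of the core plasmid's mass, starting with 250 ng against 1,750 ng. Add a dish without it, where you should see the most nuclear signal. Before labelling any training images, establish wild type's appearance at the same dose and hour with the same antibody, and blot for similar expression.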